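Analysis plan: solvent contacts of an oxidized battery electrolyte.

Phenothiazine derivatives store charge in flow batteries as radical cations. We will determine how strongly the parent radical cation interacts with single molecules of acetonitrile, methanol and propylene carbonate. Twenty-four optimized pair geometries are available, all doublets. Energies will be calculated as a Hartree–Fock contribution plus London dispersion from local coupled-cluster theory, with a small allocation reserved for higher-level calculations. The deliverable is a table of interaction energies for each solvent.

Primary estimate. We will report HFLD energies defined as

ΔE_int = ΔE_UHF(counterpoise-corrected) + E_disp(QRO).

The first term is the unrestricted Hartree–Fock energy of the pair minus those of its fragments in the pair basis. Quasi-restricted orbitals (QROs) will supply dispersion alone.

Rationale. Dispersion requires a restricted determinant but hardly depends on which one. Carrying that determinant into the Hartree–Fock term is unnecessary and can add several tenths of a kcal/mol of error for aromatic radical cations with water. Elsewhere the choices are comparable on average. MP2 results will not guide the selection, because MP2 can rank the references in reverse.

Exception. We will record ⟨S²⟩ for all pairs and radical fragments. Strong contamination, provisionally flagged by values above about 0.95, will prompt additional QRO and restricted open-shell totals.

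Validation. UHF's advantage is not established for these solvents. One pair per solvent will therefore be checked against DLPNO-CCSD(T), prioritizing disagreements between references. Where energy decomposition reveals a large nondispersive term, as sulfur-centered hemibonding could produce, the full method will replace HFLD.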